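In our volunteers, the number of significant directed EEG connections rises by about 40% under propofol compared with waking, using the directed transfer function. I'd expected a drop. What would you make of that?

I'd suspect a change in the signals before concluding that communication increased. Propofol produces large slow waves and coherent frontal alpha, so more edges can pass significance without stronger coupling. Some of that synchrony is real, and the expected drop mainly concerns frontal-to-parietal feedback, so both could be present.

I'd check these in order:

1. Split the unthresholded DTF by band and direction. Gains confined to delta and alpha that track power suggest a spectral or signal-to-noise effect. DTF is also normalised by total inflow, so an edge can grow because others weaken.

2. Look at where the new edges lie. Clusters of neighbouring electrodes suggest volume conduction, to which DTF is not immune. Repeat in source space and check that net directions flip under time reversal.

3. Match the number and length of clean epochs, since waking data usually lose more to artefact. Check model order and residual whiteness in both states.

4. Build thresholds separately for each state from about 1,000 surrogates, randomising phases independently per channel, and control the false discovery rate.

5. Nonlinear coupling can give linear measures, including DTF and Granger causality, widespread false edges that pass those surrogates. This may not hold for your data, so compare both states using partial mutual information on mixed embedding (PMIME). A much sparser propofol network is only suggestive, because PMIME can fail on band-limited coupling. Check both measures on simulated networks matching your spectra.

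Then cross-check with conditional spectral Granger causality, because DTF also counts indirect paths. If the rise survives these checks, report it as band-specific hypersynchrony, which is compatible with unconsciousness, using within-volunteer changes in strength as your main outcome.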